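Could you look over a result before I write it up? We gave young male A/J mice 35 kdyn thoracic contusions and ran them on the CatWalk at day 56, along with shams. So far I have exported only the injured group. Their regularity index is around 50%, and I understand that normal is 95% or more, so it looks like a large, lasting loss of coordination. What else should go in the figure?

Export the shams before making that claim. Expect them to sit near 50% too, because A/J mice step irregularly without any injury. Nearly all of your 45-point gap could belong to the strain. Print position and stride length have the same weakness, so matching values in the two groups would not establish recovery either.

I would build the figure this way:

1. Lead with girdle support, where a lasting A/J deficit is more likely to show. Add the time spent on just the two front paws to that on just the two hind paws, divide by the time analyzed, and multiply by 100.
2. Put the percentage of time on four paws in the second panel.
3. Use one mean per mouse, from three or more crossings without stops, and compare with your shams, allowing for a change in either direction.
4. Refit with speed as a covariate, because slower mice keep more feet down.
5. Show Basso scores alongside, if you have them.

The backing for this choice is narrow, so confirm it in your next cohort.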